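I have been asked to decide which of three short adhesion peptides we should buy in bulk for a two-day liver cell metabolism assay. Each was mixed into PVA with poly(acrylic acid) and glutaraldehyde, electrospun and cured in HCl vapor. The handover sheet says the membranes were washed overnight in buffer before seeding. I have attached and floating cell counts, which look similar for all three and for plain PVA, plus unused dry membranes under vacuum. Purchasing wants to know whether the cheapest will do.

These counts arise from whatever peptide remains when the cells arrive. Curing leaves blended peptide mobile, so the overnight wash probably emptied all three materials. I cannot base an order on that tie.

I will put the dry spares, including plain PVA, straight into corrosive 1 M NaOH for 12 hours at room temperature to retain the peptides. Medium washes come afterward, until the pH stays at its fresh value. Then I will mount them, give them 12 hours of UV and soak them in medium for 6 hours at 37 °C.

I will seed 50,000 cells in 500 µL per well, wait four hours and shake at 50 rpm for 10 minutes. My ranking will use the gain in attached fraction over treated plain PVA, supported by layer formation at two days.

I cannot assume every candidate tolerates alkali or stays put, so I need stability information and a release check with fluorescent versions. After a loading series, I can recommend the lowest cost per working membrane.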